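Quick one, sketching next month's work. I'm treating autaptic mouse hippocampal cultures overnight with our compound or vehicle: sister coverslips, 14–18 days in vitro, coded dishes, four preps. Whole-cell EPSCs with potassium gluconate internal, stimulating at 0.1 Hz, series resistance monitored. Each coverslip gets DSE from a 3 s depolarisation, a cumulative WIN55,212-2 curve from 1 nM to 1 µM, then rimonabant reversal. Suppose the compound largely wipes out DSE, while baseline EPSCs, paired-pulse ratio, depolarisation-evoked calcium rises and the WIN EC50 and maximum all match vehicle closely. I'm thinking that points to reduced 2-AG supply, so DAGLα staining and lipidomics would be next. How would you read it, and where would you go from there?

Your controls would narrow the possibilities considerably. Matching baseline EPSCs and paired-pulse ratios argue against a change in release probability or tonic suppression occluding DSE. Matching calcium rises make a failed trigger unlikely. Substantial CB1 loss or general desensitisation should shift the WIN curve or lower its maximum, so the full curve largely answers the worry that receptor reserve is hiding a defect. Rimonabant reversal also helps separate CB1-mediated suppression from rundown.

The gap is that WIN tests the receptor's response to WIN, whereas DSE depends on its response to 2-AG. These structurally different agonists engage CB1 differently, and allosteric modulation can depend strongly on which agonist is bound. A negative allosteric modulator could therefore blunt 2-AG signalling while leaving the WIN curve nearly unchanged, although labs have reported mixed results on this. After overnight treatment, a lipophilic compound could well persist in membranes through recording. That would produce your whole pattern with entirely normal 2-AG production.

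Faster clearance, for example through MAGL, could also weaken DSE while sparing WIN, which that enzyme does not hydrolyse. Your proposed follow-ups would struggle to separate these explanations. DAGLα staining reports abundance and location rather than activity, and bulk 2-AG need not track the small, brief pool released by depolarisation. You could spend the month on ambiguous results.

I would read the result as fairly strong evidence of impaired endocannabinoid signalling, with a real risk that reduced supply is the wrong explanation. Make one addition before staining or lipidomics: run a concentration-response curve to freshly prepared 2-AG, including submaximal concentrations, on treated and vehicle sister coverslips that have not seen WIN or rimonabant. If the curves match while DSE is lost, reduced production or release becomes the likely explanation and your follow-ups are justified. If the 2-AG response is weakened, turn instead to agonist-selective CB1 modulation or increased clearance.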